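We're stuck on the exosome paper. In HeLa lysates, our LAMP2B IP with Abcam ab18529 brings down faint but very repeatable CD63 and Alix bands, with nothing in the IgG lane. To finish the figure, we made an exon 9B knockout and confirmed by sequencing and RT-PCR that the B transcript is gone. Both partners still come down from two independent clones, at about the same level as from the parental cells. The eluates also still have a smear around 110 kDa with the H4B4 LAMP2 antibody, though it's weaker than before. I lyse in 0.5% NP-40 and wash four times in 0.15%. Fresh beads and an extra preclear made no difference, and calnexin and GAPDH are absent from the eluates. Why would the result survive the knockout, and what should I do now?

Most likely, you are pulling down LAMP2A, which survives an exon 9B knockout. Although sold as B-specific, ab18529 can capture LAMP2A, which associates with CD63 and Alix. H4B4 recognises all three isoforms, so the weaker smear fits. Alternatively, the antibody binds LAMP2C or an unrelated protein that brings down both partners, or NP-40 leaves membrane fragments linking them to captured LAMP2.

The extent may vary, so first blot your eluates with anti-LAMP2A (ab18528). LAMP2A in the knockout eluate confirms cross-reactivity. Then repeat the IP after depleting all LAMP2 with siRNA against shared exons. If the partners vanish with the smear, other isoforms are responsible. If they persist despite good depletion, suspect an unrelated protein. Clearing lysate at 100,000 g for an hour tests for membrane fragments.

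For now, drop the LAMP2B-specific claim, though binding isn't excluded. To test it properly, IP from exon 9A knockouts that retain LAMP2B, or express luminally tagged LAMP2B near endogenous levels in your knockout and IP the tag, with LAMP2A and untagged controls.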